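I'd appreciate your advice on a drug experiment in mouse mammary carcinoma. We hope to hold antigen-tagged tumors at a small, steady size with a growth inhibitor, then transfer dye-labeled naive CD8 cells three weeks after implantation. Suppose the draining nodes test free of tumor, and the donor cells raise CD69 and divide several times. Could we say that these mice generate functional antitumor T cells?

Activation and division show that T cells recognized antigen, but they do not guarantee function. In mice with transplanted lung melanoma, small, established nodules can drive both and still yield few IFNγ producers, even without growth or nodal invasion. That finding varies from lab to lab, and in mammary tumors it is only a risk, so measure it directly.

Keep your three-week transfer. Five days afterward, restimulate node cells for five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide. Score IFNγ separately from division, and screen those nodes for tumor.

Include unchallenged mice and a day 1 positive control, which cannot stand in for established disease. Give the inhibitor to a set of day 1 controls too, in case it affects T cells. Add a noninvasive line if you have one. Should day 1 fail, validate the assay with immunized mice.

Claim IFNγ-competent priming if the three-week group matches working controls. If it divides but makes little, report antigen recognition with poor IFNγ production.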